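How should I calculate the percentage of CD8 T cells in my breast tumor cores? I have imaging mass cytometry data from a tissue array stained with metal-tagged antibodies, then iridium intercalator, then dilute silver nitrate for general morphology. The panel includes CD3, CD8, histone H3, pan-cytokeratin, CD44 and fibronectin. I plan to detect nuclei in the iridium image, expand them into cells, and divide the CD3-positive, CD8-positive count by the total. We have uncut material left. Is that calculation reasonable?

Your denominator could include objects that are not cells, making the percentage too low. Silver nitrate applied after iridium can produce flakes carrying both metals, even at 10 µM, and a nucleus detector may count them. Deleting the silver channel leaves their iridium behind.

The size of this effect has not been established, so inspect your own cores. Overlay iridium, silver and histone H3. Real nuclei should show H3, whereas flecks bright in both metals without H3 are suspect. Calculate Pearson correlations between per-cell mean intensities too. Iridium should track H3, and a positive correlation with silver should send you back to the images.

If you find flakes, segment on H3, exclude affected areas and treat the percentages as provisional. The clean solution is to stain fresh sections with iridium and no silver.

For morphology, transform pan-cytokeratin, CD44 and fibronectin using (intensity − low)/(high − low), with each channel's 0.5th and 99.5th percentiles as low and high. Clip to between zero and one and average the well-stained channels. Segment using that image plus nuclei, then calculate your percentage.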